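When testing whether a protein slows E. coli growth from an anhydrotetracycline (ATc)-inducible plasmid, it is natural to induce at inoculation to capture the whole growth curve. But early induction can impair growth even without an insert. In E. coli CFT073 in LB, 0.2 µg/mL ATc added at the start slows cells carrying empty pASK-IBA3plus or pASK-IBA5plus. The same dose added at OD600 0.5 causes no detectable inhibition with either vector.

The slowdown comes from ATc combined with carrying the vector. Plasmid-free cells are not significantly affected, so testing the inducer on them misses the problem. The mechanism is unknown.

After early induction, comparing only induced and uninduced cultures confuses this slowdown with the protein's effect. Comparing against an already slowed empty vector may instead hide real toxicity, although that masking isn't proven. Induced at OD600 0.5, the inhibitory protein TcpC stops growth, and TcpC-eYFP, Strep-tagged TcpC and Strep-tagged TcpC-E244A all differ from their empty vectors. Induced at inoculation, all three strains grow poorly, but only the E244A mutant clearly stands out from its empty vector.

Set up the assay as follows.

1. Grow three independent cultures each of the construct strain, the matching empty-vector strain and plasmid-free cells, without inducer.
2. At OD600 0.5, add 0.2 µg/mL ATc, keeping an uninduced portion of each culture.
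3. Follow OD600 and confirm that the induced and uninduced empty-vector curves overlap.
4. Judge the protein's effect against the empty vector induced at the same density.

This timing works for a strong inhibitor in CFT073 with these two vectors, and it is the place to start in similar systems. Don't assume that other hosts such as K-12 or BL21, other tet vectors, other media or other doses are free of the artifact. Late induction also leaves few doublings, so a mild or slow protein effect, or a remaining vector burden, could go unnoticed.

If you need a longer window, first grow your empty-vector strain in your usual medium and antibiotic, with and without ATc added at the earlier time. Early induction is still reasonable where those curves overlap. Without that evidence, induce at OD600 0.5 rather than at inoculation.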